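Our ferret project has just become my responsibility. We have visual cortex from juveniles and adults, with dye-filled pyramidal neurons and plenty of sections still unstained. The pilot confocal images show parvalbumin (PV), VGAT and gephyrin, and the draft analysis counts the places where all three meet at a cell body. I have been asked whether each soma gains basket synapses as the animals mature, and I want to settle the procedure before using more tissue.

My main worry is that the draft makes gephyrin a condition of being a synapse. In mouse neocortex, something like a fifth to a third of verified somatic inhibitory synapses fail that test. With a confocal intrabody, about 60% of PV appositions can fail it. The boutons that pass are nearly twice as large by volume. If existing synapses just accumulated gephyrin with age, I would wrongly announce new ones. Nor can I count everything that touches, since some boutons belong to the cell next door.

I need independent postsynaptic evidence, so I will add GABA-A receptor α1 to the fill, PV and VGAT, and put gephyrin in a fifth channel. After reconstructing each soma, I will mark every touching PV/VGAT bouton without looking at gephyrin. I will try a range of size cutoffs, because a severe one would preferentially discard the gephyrin-negative boutons again.

A contact will count when α1 sits between it and the filled soma. That criterion is not yet validated for confocal images, so I will choose my distance limit by comparison with a deliberately shifted receptor channel. I must also confirm that PV and α1 label well at both ages.

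Once the list is fixed, I will go through every plane of each contact and note whether gephyrin is detected. Strong puncta on dendrites at that depth will argue against poor staining. I will resist adjusting thresholds until everything matches, and I will not call negative synapses silent.

My table will give appositions, receptor-confirmed synapses and the gephyrin-positive fraction for every cell and ferret. I cannot borrow a correction factor, since the fraction depends on cell and method.

Even in mice the evidence is modest and laboratories differ, so ferrets may behave otherwise. I will send some gephyrin-negative contacts from each age for serial electron microscopy before I call any count absolute.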